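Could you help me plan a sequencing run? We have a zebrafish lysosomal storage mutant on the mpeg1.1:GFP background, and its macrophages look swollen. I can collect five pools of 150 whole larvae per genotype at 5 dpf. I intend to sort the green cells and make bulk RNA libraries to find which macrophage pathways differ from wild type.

Your priority is confirming cell identity independently of GFP. By 5 dpf, *mpeg1.1* is also active in metaphocytes and in NK-like, dendritic-like and neutrophil populations, so no autofluorescence gate will remove them. A mutant with fewer macrophages could appear to upregulate all their genes.

1. Breed red *mfap4* into both genotypes, adding a differently colored neutrophil marker if feasible.
2. Digest on ice in cold trypsin, with 1 µM actinomycin D through the washes.
3. Set boundaries with nontransgenic, single-color and fluorescence-minus-one samples. Keep viable, single, double-positive cells lacking the neutrophil marker.
4. Treat this gate as provisional. In each genotype, confirm by qPCR that markers of each unwanted population decline, particularly dendritic-like *flt3* and *hepacam2*. Use a small single-cell run to measure residual contamination and see whether mutant macrophages fall into the GFP-only fraction.
5. Hold the gates constant, then inspect the libraries for contaminant markers that climb together.

Should the second reporter disappoint, sequence single cells and compare summed macrophage counts, with each pool as one replicate.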